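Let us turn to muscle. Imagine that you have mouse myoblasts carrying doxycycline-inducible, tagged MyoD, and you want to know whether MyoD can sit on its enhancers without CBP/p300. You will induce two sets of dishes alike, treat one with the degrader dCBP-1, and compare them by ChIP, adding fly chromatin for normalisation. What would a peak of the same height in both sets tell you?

It tells you little until you know how much MyoD each set contains, which fly chromatin cannot correct for. You might expect that removing a coactivator could only lower expression. Yet in human 4D6 thymic cells, a day of dCBP-1 slightly raises an inducible fusion called Gal4DBD-CTT. Myoblasts may behave differently, but surplus protein could, in principle, disguise weaker binding. So begin with quantitative immunoblots of whole-cell and nuclear MyoD, in triplicate, timed exactly like your ChIP. Where levels agree, leave the doses alone. Where they differ, adjust the treated dishes' doxycycline until they agree, and then compare peaks.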